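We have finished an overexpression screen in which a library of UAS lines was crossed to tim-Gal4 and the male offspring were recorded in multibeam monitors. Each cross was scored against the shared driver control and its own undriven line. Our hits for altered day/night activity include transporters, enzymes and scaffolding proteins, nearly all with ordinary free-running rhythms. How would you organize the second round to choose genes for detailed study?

Hit lists like yours can arise because every experimental fly makes an extra protein and none of the controls does. Under tim-Gal4, even unrelated proteins can change day/night activity without affecting period or rhythm strength. Some hits may be specific, but rescreening against the same controls would confirm the artifacts too.

Put driven lacZ and luciferase in every batch, with the library's background and copy number, and preferably its vector and insertion site. Retain the outcrossed driver and all undriven lines. Load roughly 32 males per genotype for five light-dark days, then at least four dark days.

Convert each fly's mean day and night counts to (D − N)/(D + N), keeping lighting conditions apart and viewing both counts as well. Measure how far the two reference proteins depart from their parents, because there is no established correction to borrow.

Advance genes that consistently differ from both references and their own parental controls in an ANOVA with Tukey's test, provided the undriven lines do not explain the gap. List hits that the references mimic as showing no evidence of a specific effect.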